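Can perfect data give you a wrong answer? Think of an MRI map of brain blood flow. The analysis declares that cerebrospinal fluid gives no signal, but labelled water does get into it. That signal is booked to the adjacent grey matter, whose flow comes out too high.

Or think of counting viral lineages in sewage, with one mutation pattern representing each. Actual genomes have additional mutations, so the software reshuffles the proportions, even inventing minor lineages to make things add up. Each calculation bends where it can, because it is wrong where it cannot bend.

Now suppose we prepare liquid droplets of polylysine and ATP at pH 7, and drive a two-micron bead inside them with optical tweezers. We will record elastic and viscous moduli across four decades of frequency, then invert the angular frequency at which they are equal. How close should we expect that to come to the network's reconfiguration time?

What have we declared in advance? That one relaxation describes everything, just as one pattern supposedly described a lineage. Fast conformational motion, like the fluid's signal, has no entry of its own, so it gets booked to the network.

The algebra tells us that the answer will fall short. Give two modes equal viscosities and times of 5 and 50 milliseconds, and you get one tidy crossing at about 6. You would think the network eight times nimbler than it is.

We don't yet know our droplets' proportions, but expect the crossing to follow the fast mode if its viscosity tops about a quarter of the slow one's. So fit both curves at once with two Maxwell components. If the data support both, report the slower time, with the viscosity ratio beside it.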